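An acceptance rule modelled on ideal specimens discards good ones that look different.

DNA kit-extracted from phenolic-rich roots, for example, can fail absorbance purity standards yet amplify well. Contaminants that absorb ultraviolet light need not inhibit PCR, so rejecting extracts by their ratios wastes usable material without ever testing it.

Likewise, a fixed hit threshold can miss proteins that truly bind the nucleotide pppGpp in crude extracts. Other proteins probably capture the probe and obscure their signal, and retesting only the hits never recovers them.

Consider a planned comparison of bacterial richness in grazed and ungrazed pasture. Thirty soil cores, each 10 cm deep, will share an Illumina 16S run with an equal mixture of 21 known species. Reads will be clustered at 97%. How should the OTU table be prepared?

Filtering until the mixture shows 21 OTUs would make ideal specimens the standard for everything. Scarce soil organisms, like impure extracts and faint binders, would be rejected unexamined, understating richness and perhaps hiding a grazing effect.

Do not raise the cutoff merely to reach 21. Remove OTUs with one or two reads, then provisionally those under 0.005% of all reads. Inspect the soil rejects, blind to treatment, and lower the cutoff if credible OTUs abundant in a few cores are lost. Should the mixture remain several-fold too rich, look for chimeras and contamination and change pipeline. UPARSE, mothur and denoisers usually leave far fewer artefacts than QIIME 1 uclust.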